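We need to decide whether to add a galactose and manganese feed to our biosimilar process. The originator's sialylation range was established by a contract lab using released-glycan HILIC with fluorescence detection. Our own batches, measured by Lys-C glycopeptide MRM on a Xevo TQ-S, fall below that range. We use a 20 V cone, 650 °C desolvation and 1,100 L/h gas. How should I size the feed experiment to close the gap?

First establish that the gap exists. Such hot, fast gas can remove sialic acid in the source even at a low cone voltage, so feeding to compensate could push a matching product out of range. Finding the same profile at other cone settings would not rule this out.

Resolve a sialylated glycopeptide from the native form with one less sialic acid. Under the parent peak, measure parent area P and smaller-form area D, giving the fragmented share F = D/(D + P). Change desolvation temperature, gas flow and capillary voltage jointly in a factorial design, with center replicates near 400 °C, 400 L/h and 3 kV. Settle where F is smallest and peaks remain quantifiable. Temperature and gas are the likeliest drivers, but the evidence covers just one backbone on this model, so test cone and offset as well.

With the source fixed, measure one lot both ways. For each glycoform, calculate k as HILIC fraction divided by MRM fraction, and convert areas A to kA/Σ(kA). Verify on different lots, then rerun your batches. Design the feed around whatever shortfall remains.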